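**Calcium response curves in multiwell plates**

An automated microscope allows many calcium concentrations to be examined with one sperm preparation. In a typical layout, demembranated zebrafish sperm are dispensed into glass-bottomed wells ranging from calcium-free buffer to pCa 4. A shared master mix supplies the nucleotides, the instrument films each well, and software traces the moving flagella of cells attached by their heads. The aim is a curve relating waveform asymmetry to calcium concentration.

Most workers begin by adjusting the master mix until the calcium-free wells beat vigorously. This favours too much ATP, which raises frequency while shrinking the active population, most severely in high calcium. At 150–200 µM, the pCa 4 wells may offer nothing to trace, and the curve loses its upper end.

The highest calcium concentration should therefore determine the mix. Prepare a preliminary plate with one EGTA row and one pCa 4 row, and columns containing 50, 100, 150 and 200 µM ATP. Supply 50 µM ADP everywhere to make frequency less variable. Count stationary cells as well as moving ones, because motion-based software can overlook them. Select the column with the greatest fraction beating steadily at pCa 4, likely the lowest, and apply it to the entire series. These limits have not been widely confirmed, so repeat the plate after any change of buffer or species.

Asymmetry is then |κ| in θ(s) = κs + b, where tangent angles θ, pooled from at least five frames spanning a cycle, are fitted against arc length s. Plot the fraction beating beneath the curve.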